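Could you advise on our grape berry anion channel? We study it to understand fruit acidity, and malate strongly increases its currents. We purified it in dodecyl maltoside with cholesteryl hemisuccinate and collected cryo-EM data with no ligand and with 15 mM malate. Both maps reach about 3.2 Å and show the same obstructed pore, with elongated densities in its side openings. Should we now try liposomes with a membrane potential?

Both samples contain cholesteryl hemisuccinate (CHS). Its sterol can lodge in side openings while its succinate occupies the malate-binding arginines, apparently trapping lipid-plugged states. Because CHS concentrates in micelles, excess malate is no safeguard.

Repurify without CHS from solubilization onward, change nothing else, and image with and without malate. Classify both datasets on the pore and side openings without symmetry. Compare lipid density and side chains, since backbones may barely move. This competition is inferred from one channel, so treat it as a test. If nothing changes, try your liposomes.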